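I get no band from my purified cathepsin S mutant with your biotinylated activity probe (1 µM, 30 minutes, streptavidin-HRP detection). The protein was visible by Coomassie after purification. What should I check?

Most likely the mutant has little active enzyme under your labeling conditions, since Coomassie shows only that protein is present. If you replaced the catalytic cysteine, no band is expected, and changing the catalytic histidine can also abolish labeling.

The quickest test is to label wild type and mutant side by side, about 100 ng per lane, with and without a 30 minute pretreatment with 10 µM E-64. Include a known biotinylated protein on the blot, then consider these causes.

1. The protein may still be a zymogen, running near 37 kDa rather than 24 kDa. Activate at pH 4 to 4.5 and 37 °C with DTT, sampling over two hours. Mutants that cannot process themselves may need pepsin, followed by pepstatin.
2. The cysteine may be oxidized or blocked. Remove any purification inhibitors, then preincubate for 10 minutes at pH 5.5 to 6.5 with 5 mM fresh DTT and 1 mM EDTA. If your lysis cocktail contained E-64, you need a new preparation.
3. The mutant may react slowly or be misfolded, which is likely if it is processed but only wild type labels. Try 5 µM probe for two hours, and check activity with Z-Val-Val-Arg-AMC. An altered active site might cleave substrate yet react poorly with both probe and E-64, so judge activity against an identically prepared inactive control.
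4. The mutant may digest itself once activated. Check on a stained gel that it survives labeling. If it fades, shorten activation, then label briefly and assay immediately.
5. Detection has failed if the biotinylated control is blank. Check transfer with Ponceau, block with BSA because milk contains biotin, and avoid azide, which inhibits HRP.

If wild type cleaves substrate but won't label on a working blot, try a fresh probe aliquot and send us the lot number.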